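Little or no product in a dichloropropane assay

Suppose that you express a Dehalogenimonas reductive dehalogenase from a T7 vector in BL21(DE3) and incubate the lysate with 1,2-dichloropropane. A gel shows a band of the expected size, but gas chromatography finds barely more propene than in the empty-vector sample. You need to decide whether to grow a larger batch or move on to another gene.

Calling the gene inactive would confuse making a polypeptide with making a working enzyme. The protein needs cobalamin and two [4Fe-4S] clusters, and a band reveals neither. BL21(DE3) can be a poor host: the chloroform enzyme TmrA yields around fivefold more product in DH5α with the same trc plasmids. Whether your enzyme shares that preference has to be tested, so do this before growing more.

1. Clone the codon-optimized, His-tagged gene into pTrcHisA. Transform DH5α and BL21(DE3), each with and without the B12 uptake helper pRSFDuet-BtuCEDFB. Although nominally T7-driven, this helper can about double cofactor loading in DH5α. Prepare TmrA in DH5α with the helper as a control.
2. Grow aerobically in Terrific Broth at 37 °C with 50 µg/mL ampicillin, plus 50 µg/mL kanamycin for helper cultures. Add 1 µM hydroxocobalamin at OD600 0.4–0.6.
3. At OD600 0.8–1.0, chill, seal and purge with nitrogen for an hour. Add cysteine, ammonium ferric citrate and 1 mM IPTG. Shake for 12 hours at 15 °C, and exclude oxygen from then on.
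4. Lyse equal cell masses, using 10 mL per gram of 50 mM Tris-HCl (pH 7.5), 150 mM NaCl, 5% glycerol and 0.1% Triton X-100.
5. Put 500 µL of cleared lysate into 2 mL reactions without headspace, containing 50 mM Tris-HCl, 2 mM titanium(III) citrate, 2 mM methyl viologen and dichloropropane. Give the control 1 mM chloroform instead. Incubate at room temperature, and measure separate vials early and overnight.

If everything fails, including TmrA, look for oxygen leaks or spent reductant. If only TmrA works, check your protein's solubility and try other substrates. In either a weak or a successful preparation, purify the enzyme and divide moles of cobalt by moles of protein, where one means full loading. Once you see propene, scale up the combination that makes the most.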